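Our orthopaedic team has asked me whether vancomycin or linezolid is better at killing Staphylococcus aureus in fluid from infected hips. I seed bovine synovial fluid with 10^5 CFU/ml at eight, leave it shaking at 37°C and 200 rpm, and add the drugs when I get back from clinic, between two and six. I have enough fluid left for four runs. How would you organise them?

Your dosing window spans 6 to 10 hours of growth. Cultures typically hold 5–30 µm aggregates near hour 6 and visible clumps by hour 9, so clinic is deciding what you test. Both occur in infected joints, and drug efficacy may depend on which is present. Spend one run imaging untreated cultures hourly in your usual plates, because this timing doesn't hold in every lab. In the remaining runs, dose one plate at the microscopic stage and another once clumps show. Compare the drugs at both sizes before favouring either.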